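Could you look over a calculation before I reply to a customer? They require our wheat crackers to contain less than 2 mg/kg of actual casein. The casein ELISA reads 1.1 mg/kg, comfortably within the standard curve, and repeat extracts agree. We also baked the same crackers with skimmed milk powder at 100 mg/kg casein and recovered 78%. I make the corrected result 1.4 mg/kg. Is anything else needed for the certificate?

Dividing by one matrix-matched recovery is customary, but it assumes that the assay finds the same fraction at 2 mg/kg as at 100. With egg in cookies, that fraction can roughly halve between high and trace levels while replicates still agree. That evidence is limited and may not carry over to casein, so test it. Your crackers fail if recovery is below 1.1/2, or 55%, and the unbaked kit standards cannot rule that out.

1. Hold the certificate.
2. Bake a blank and references near 1, 2, 4 and 10 mg/kg, adding diluted milk powder premix to the dough.
3. Assign each its true content by dividing casein added by finished cracker mass.
4. Run several extracts of each with your sample. Keep a single factor only where mean reading divided by true content stays constant.
5. Otherwise, use c1 + (y − y1)(c2 − c1)/(y2 − y1), where y is your reading and the references on either side read y1 and y2 and contain c1 and c2. Stay within the references.
6. Certify only if your sample reads lower than a separately prepared 2 mg/kg reference by more than the measurement uncertainty.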